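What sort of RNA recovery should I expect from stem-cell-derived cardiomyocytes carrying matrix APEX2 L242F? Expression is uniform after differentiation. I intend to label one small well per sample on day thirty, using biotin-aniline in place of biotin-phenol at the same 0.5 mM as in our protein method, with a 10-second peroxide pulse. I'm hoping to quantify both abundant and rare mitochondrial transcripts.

Transgene silencing is the common fear after differentiation, but your uniform expression puts it to rest. Notice, though, that you have changed both reagent and target while keeping the old quantity. A concentration is only known to suit the pairing it was chosen for, and even a well-chosen reagent underperforms when there is too little of it.

I would therefore expect specific but meagre recovery. Abundant transcripts may appear while rare ones are missed, and you might blame the brief pulse.

In HEK293T cells, L242F loses little at 10 seconds, whereas 0.5 mM probe does hold yield back. Biotin-aniline at 5 mM recovers significantly more RNA there, with no evident spread of labeling or appreciable toxicity from the probe alone. Stay with that probe, since 5 mM biotin-phenol is substantially less selective. I can't promise a particular gain in cardiomyocytes, so load sister wells at both doses for 30 minutes at 37°C before your pulse. Move to 5 mM if the cells tolerate loading and mitochondrial recovery increases without losing ground against a nuclear transcript.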